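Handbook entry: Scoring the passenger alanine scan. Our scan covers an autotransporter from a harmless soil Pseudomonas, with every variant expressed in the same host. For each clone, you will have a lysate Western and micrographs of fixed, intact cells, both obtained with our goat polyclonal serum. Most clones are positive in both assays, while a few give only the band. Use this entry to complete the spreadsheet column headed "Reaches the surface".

A Western detects denatured protein, whereas cell staining may depend on just a few epitopes exposed in the folded passenger. One substitution can apparently hide them all without preventing export or function. Support for this explanation is thin, so check each dark clone directly.

1. Enter "not detected by this antibody", because location is still unknown.
2. Incubate 10^9 unfixed cells/mL with 20 µg/mL proteinase K at 37°C, stop digestion, and blot beside untreated cells. This is the key test because it needs no folded epitopes. Time it so that wild-type passenger disappears and a protease-sensitive periplasmic control survives.
3. Stain for a distant triple FLAG insertion, which supplies an independent epitope. Confirm unchanged expression and include tagged wild-type, untagged and export-defective controls.
4. Blot filtered, precipitated supernatant if the passenger normally sheds, since correct cleavage and release without lysis support export.
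5. Score "yes" for exposure, ideally by two tests, and "unresolved" for conflicts. Score "no" only when every test is negative and the protein is digested after permeabilization, because altered folds can resist protease.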